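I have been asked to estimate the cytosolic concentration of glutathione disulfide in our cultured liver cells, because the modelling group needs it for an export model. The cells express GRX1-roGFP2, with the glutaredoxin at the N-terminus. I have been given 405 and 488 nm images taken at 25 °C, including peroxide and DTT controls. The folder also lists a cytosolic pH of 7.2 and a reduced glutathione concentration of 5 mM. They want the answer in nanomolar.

The concentration depends exponentially on the potential, so I need the sensor's midpoint right before anything else. My instinct is to use roGFP2's familiar −280 mV, since glutaredoxin is only a catalyst. But tethering it creates a different protein, whose disulfide can have a different stability. This fusion lies near −290 mV. A potential 10 mV too oxidizing would roughly double my answer.

The sensor suits normal cytosol, which should be within about 30 mV of its midpoint. Support for −290 mV is thin, though, so I will keep it as my fallback and titrate if I can get protein.

I will incubate free and fused sensors in parallel for 2–3 hours in degassed pH 7.0 buffer, setting potentials with reduced and oxidized DTT, whose standard potential is −323 mV. For each background-corrected 405/488 ratio R, I will calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. The endpoints come from DTT and H₂O₂, and k is oxidized over reduced intensity at 488 nm. The cells need their own endpoints and k.

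Fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)] gives me each midpoint. If the fusion repeatedly comes out more negative, I should believe it. I will then enter the cellular OxD and subtract 59.16 × (pH − 7). Near or beyond 10% or 90% oxidation, I would want an overlapping sensor, with its own midpoint, as a check.

For glutathione, the standard potential of −240 mV becomes −251.8 mV at pH 7.2. In molar units, [GSSG] = [GSH]² × exp[(E + 251.8)/12.85].

Suppose OxD is 0.30. A midpoint of −290 mV gives E = −312.7 mV and about 220 nM GSSG, whereas −280 mV gives about 480 nM. I will send the modellers the midpoint and pH along with the estimate, so they can recalculate it if needed.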